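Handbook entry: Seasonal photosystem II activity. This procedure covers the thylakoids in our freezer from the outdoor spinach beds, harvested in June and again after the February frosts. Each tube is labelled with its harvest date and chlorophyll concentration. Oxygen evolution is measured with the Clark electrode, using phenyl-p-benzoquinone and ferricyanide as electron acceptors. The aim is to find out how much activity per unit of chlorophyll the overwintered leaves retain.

Conifer thylakoids, notably those of cold-acclimated pine, consume enough oxygen in the light to distort this comparison, and pine assays must be purged with nitrogen. These samples are spinach, which lacks that strong uptake and gains little from purging. Use the ordinary air-saturated assay.

1. Calibrate at the assay temperature and hold it constant, because both oxygen solubility and electrode response depend on it.
2. Add 0.5 mL of air-saturated buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, so that photosystem II has ample acceptors.
3. Add the same amount of chlorophyll for each run, in darkness, so that samples absorb light comparably. Omit uncoupler, since freeze-thawed membranes already leak protons.
4. Seal without bubbles, which would exchange oxygen with the liquid, and record a dark baseline to measure drift.
5. Illuminate for 60 seconds and fit the early linear portion, where the rate is steadiest.
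6. Multiply the drift-corrected slope (nmol/mL/min) by volume (mL) and 60, then divide by chlorophyll (µg). Compare June and February directly in µmol O₂ per mg chlorophyll per hour.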